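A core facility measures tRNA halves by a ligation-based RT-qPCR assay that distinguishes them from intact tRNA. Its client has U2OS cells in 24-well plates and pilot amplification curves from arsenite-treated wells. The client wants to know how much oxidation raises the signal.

The assay counts cuts that persist, so signal roughly follows cutting minus repair. Cutting rises when RNases escape RNH1, while repair probably falls when oxidation inhibits the ligase RTCB. Arsenite changes the first term, peroxide the second, and menadione both. Attributing the signal to oxidation also requires antioxidant sensitivity, and N-acetylcysteine cancels menadione's effect while leaving arsenite's intact. Therefore, dose wells with 100 µM menadione or vehicle for two hours, with and without 5 mM N-acetylcysteine. Reports are not unanimous, so verify that the antioxidant returns your signal to baseline.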